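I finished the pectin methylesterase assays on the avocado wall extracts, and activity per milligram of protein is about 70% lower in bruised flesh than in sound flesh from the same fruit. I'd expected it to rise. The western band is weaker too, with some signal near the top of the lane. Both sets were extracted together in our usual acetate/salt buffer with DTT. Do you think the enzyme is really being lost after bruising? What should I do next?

Probably much of it is still there but no longer extractable. The signal near the top of the lane suggests crosslinking. These are the possibilities, likeliest first:

1. Quinones formed during bruising linked the enzyme to other proteins and the wall. DTT cannot undo that, so you need to measure what remains in the pellet.
2. Oxidized phenolics are inhibiting the enzyme or inflating your protein readings. Recalculate per gram of tissue or dry wall, and check loading with a total protein stain.
3. Damage continues during extraction, since DTT works poorly in acidic buffer. Grind frozen tissue into buffer with 2% PVPP, 10 mM ascorbate and 5 mM metabisulfite, then desalt before assaying.
4. The enzyme really is degraded, which becomes likelier if the other checks are negative.

First, assay the washed residual pellets by methanol release from pectin, with boiled and no-pectin controls. Also heat some pellet in reducing SDS buffer and blot it beside the extracts, keeping the stacking gel. Extra activity or signal in bruised pellets supports trapping, although heavily crosslinked enzyme can escape both tests.

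Next, mix sound and bruised extracts equally, and separately extract the two tissues together. Less activity than predicted in the mixed extracts indicates an inhibitor, while a shortfall only after joint extraction indicates damage during preparation.

If homogenates darken despite ascorbate and metabisulfite, try adding 10 mM TCEP, which stays active in acid, with 20 mM DTT and PVPP before grinding, and readjust the pH. It may not help in avocado and can break the enzyme's disulfides, so check color and activity with sound flesh first.

For now, report the result as lower salt-extractable activity.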